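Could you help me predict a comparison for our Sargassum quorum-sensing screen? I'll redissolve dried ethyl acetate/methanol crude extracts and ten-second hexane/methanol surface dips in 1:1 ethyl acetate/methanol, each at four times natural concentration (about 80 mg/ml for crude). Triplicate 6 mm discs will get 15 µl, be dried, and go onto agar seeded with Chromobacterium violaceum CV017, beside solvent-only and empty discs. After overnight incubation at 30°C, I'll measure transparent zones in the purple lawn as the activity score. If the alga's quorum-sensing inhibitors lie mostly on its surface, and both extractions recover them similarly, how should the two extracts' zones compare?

Quorum-sensing inhibition leaves Chromobacterium growing but unpigmented, so it produces an opaque, colourless halo. A transparent zone means that the lawn failed to grow, so your score would measure antibacterial activity.

That matters here because each crude disc carries about 1.2 mg of extract, including internal compounds such as fatty acids and phenolics that can inhibit growth. A ten-second dip should recover much less of these. Solvent-only and empty discs cannot separate the two effects, and a large clear zone could hide a pigment-inhibition halo altogether. Record the clear zone and any turbid, colourless halo separately, and confirm hits by measuring violacein relative to cell density at dilutions that leave growth intact.

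If the inhibitors are mainly on the surface and equally recovered, the turbid halos should reach similar outer diameters wherever killing does not mask them. The transparent zones need not match. They will probably be larger for the crude extract and small or absent for the dip, and they will not tell you where the quorum-sensing inhibitors lie.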